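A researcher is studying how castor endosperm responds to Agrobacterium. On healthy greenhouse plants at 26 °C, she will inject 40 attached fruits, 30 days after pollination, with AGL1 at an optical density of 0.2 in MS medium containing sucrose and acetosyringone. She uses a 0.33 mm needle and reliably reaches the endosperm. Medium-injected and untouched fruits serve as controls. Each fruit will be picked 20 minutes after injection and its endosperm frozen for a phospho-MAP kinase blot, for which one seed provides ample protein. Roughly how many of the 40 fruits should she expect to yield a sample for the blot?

The number of samples is the 40 injected fruits minus any that are lost, missed or unusable before freezing. Each possible loss must therefore be judged against an interval of just 20 minutes.

First consider the needle, which wounds the capsule and seed coat as it delivers the suspension. Punctured fruits can brown, abort or drop, and in an experiment lasting days or weeks that could reduce the yield severely. However, abscission requires hormonal signalling, new gene expression and digestion of cell walls, which take many hours to days. These fruits will be picked long before that. Similarly, the sucrose and MS salts could feed contaminants, and AGL1 could provoke tissue damage, but 20 minutes at 26 °C is shorter than one Agrobacterium doubling and far too short for rot.

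Next consider whether there is tissue to collect. At 30 days after pollination, castor seeds ordinarily contain substantial developing endosperm, and she reliably reaches it. A 0.33 mm needle disturbs only a small part of a seed, and one seed supplies ample protein. The accumulating oil and storage proteins affect how clean the extract is, but ordinary denaturing extraction copes with them. An occasional empty seed is the only likely source of loss.

Finally, the puncture, injection pressure and medium can themselves activate MAP kinases within minutes. That may raise the background against which the bacterial response is measured, and the medium-injected and untouched controls are already there to separate those effects. It does not remove any samples. Nor does she need successful transformation, since the blot detects phosphorylation of kinases already present, and a seed showing no response still provides a lane.

She should expect essentially all 40 fruits to yield a sample, with perhaps one or two lost to a defective seed or a dissection slip. This forecast is very secure, because the processes that could cause large losses have no time to act, and she can proceed as planned.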